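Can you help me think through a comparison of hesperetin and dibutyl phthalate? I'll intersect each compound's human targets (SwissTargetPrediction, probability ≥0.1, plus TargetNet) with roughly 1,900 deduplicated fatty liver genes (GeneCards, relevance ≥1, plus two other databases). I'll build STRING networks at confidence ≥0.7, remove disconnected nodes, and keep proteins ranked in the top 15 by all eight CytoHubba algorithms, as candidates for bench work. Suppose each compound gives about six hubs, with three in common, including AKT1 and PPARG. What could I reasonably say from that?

If these candidates later failed at the bench despite a tidy analysis, I would first look back at how they became hubs. Your cut-offs admit weakly supported genes, and 1,900 genes cover roughly a tenth of the protein-coding genome. Stricter thresholds could change the marginal members of each list. They would probably not remove AKT1 or PPARG on the disease side, though, because both have well-established roles in hepatic insulin signalling and lipid metabolism. The weaker link is the compound-to-target prediction, so check the score and source behind each hub.

The step your filters cannot check is the ranking itself. STRING favours heavily studied proteins, and the eight algorithms score the same graph in correlated ways, so their agreement is not eight confirmations. AKT1 will tend to rank highly whenever it enters such a network. Because both compounds pass through the same prediction tools, disease list and interaction database, three shared hubs could readily arise for unrelated compounds too. That would undermine a claim of special mechanistic similarity, but it does not prevent you from drawing up a shortlist. Running some unrelated compounds of similar size through the pipeline would show how ordinary the overlap is.

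You can reasonably say that the two compounds have overlapping predicted targets among fatty liver-associated genes, and that three of these, including AKT1 and PPARG, are central in both networks and are candidates for testing. The analysis does not establish binding, direction of effect, or that hesperetin counteracts the phthalate, and the unshared hubs are not evidence of selectivity. I would begin with a PPARγ reporter assay in agonist and antagonist modes, plus insulin-stimulated AKT phosphorylation and lipid accumulation in hepatocytes, testing the compounds alone and together.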